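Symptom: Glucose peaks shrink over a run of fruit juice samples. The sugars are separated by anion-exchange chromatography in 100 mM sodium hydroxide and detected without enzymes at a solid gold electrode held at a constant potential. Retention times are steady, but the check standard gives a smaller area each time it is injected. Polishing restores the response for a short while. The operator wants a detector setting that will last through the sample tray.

Remedy: First identify which metal oxidizes the sugar. On composite electrodes where platinum generates local hydroxide and nickel oxidizes glucose, positive cleaning holds can worsen reuse, possibly by keeping gluconate bound to oxidized nickel. Those electrodes call for a hold near −0.2 V versus Ag/AgCl between scans. This detector contains no nickel. Glucose reacts on the gold itself, so ordinary anodic cleaning is the right treatment.

1. Polish and rinse the electrode as the manufacturer directs.
2. Replace the constant potential with the manufacturer's pulsed carbohydrate waveform, using the version for your reference electrode.
3. Keep both its brief positive step and its oxide reduction step. Together they remove adsorbed products and renew the gold surface.
4. Let the baseline settle, then inject the highest standard repeatedly to confirm that its area is stable.
5. Run a blank, recalibrate and repeat the affected juices.

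Polishing alone gives only temporary relief because products accumulate again at constant potential. Keep check standards spaced through the tray to confirm that pulsing maintains the response.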